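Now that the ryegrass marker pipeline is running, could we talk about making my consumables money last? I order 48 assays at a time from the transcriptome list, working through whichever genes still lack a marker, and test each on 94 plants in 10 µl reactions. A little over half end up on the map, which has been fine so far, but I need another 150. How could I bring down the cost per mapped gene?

I'd screen each assay on a few plants before giving it a full plate, and halve the reaction volume. At your success rate, 150 more genes means about 275 assays, or 26,400 wells. Screening first brings that to roughly 19,000, and at 5 µl you would use about a third as much master mix as you would now.

- Give each assay 12 wells, for both parents, eight offspring and two blanks. Eight offspring will reveal a 1:1 segregation over 99% of the time. Advance only those that segregate with clean clusters.
- Try 5 µl with a few proven assays first, keeping the DNA per well the same. It works best in well-sealed 384-well plates, and drying the DNA down makes pipetting easier. In 96-well plates, evaporation and weak signal may keep you nearer 8 µl.
- Be choosier before ordering, since screening won't recover money spent on primers. Align the transcripts to a ryegrass genome, and avoid intron junctions, multicopy genes and variants under the primers. Favour SNPs with several reads supporting each allele.
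- Fill orders with untried genes and new sites in genes whose assay simply failed, leaving those that came back monomorphic until last. Failure is usually local to the primer sites, whereas a monomorphic SNP's neighbours may rest on the same faulty reads or a haplotype your parents lack. If you need those genes, budget roughly three assays per marker instead of two.

Before the next order, sort your past losses into monomorphic assays and technical failures. Track how retries do in each group, since the ranking may differ with only two parents and ryegrass's dense polymorphism. If most losses were monomorphic, get a quote for sequencing the two parents, so you can order only SNPs heterozygous in at least one. Raising success to 80% would save nearly 90 assays, which is the figure to set against that quote. If most failed or clustered badly, the free alignment checks will do more for you.

It is also worth pricing a multiplexed amplicon panel for all the remaining genes. That can win if you'll type more populations, although setup costs often cancel the saving for a single set of 94 plants. I'd keep all 94 either way, because cutting them weakens the marker order.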